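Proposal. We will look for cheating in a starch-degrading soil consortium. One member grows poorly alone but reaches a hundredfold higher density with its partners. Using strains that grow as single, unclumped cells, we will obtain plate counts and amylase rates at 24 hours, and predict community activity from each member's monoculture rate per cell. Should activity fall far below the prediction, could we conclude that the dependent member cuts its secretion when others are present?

Review. Plate counts often draw criticism because aggregates hide cells, but these strains do not clump.

My concern is that a contribution measured in a sparse population becomes the standard for a crowded one. Where collective output tapers off with numbers, individuals in any crowd contribute less, even among their own kind. They will seem to be holding back against a standard that they could never have met.

Secreted amylase can saturate with density, plausibly because breakdown products repress expression. If the dependent strain sits at its half-saturation density when alone, a hundredfold increase in cells roughly doubles its enzyme. The proposal would expect about fifty times too much from it and call the gap cheating. Partners that decline along their plateaus would be underestimated.

Please replace per-cell scaling with a measured activity-versus-density curve for every member, strong growers included, at fixed starch and harvest time. Bring the dependent strain up to its community density with graded partner spent medium, starting around 1:40 to 1:10. Remove amylase by ultrafiltration (30 kDa for enzymes above 50 kDa), confirm that the filtrate is inactive, and check that different donors give one curve. Then sum the curves at community densities, showing the plain monoculture sum for comparison. Only a deficit against the curves would suggest reduced secretion. Even that needs cautious wording, since they can still overpredict mixtures containing a rescued strain.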